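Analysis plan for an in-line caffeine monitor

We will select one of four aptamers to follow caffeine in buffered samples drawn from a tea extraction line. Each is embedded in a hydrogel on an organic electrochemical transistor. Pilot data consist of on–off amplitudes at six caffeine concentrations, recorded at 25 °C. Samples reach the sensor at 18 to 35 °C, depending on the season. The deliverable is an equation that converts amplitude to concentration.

These amplitudes appear to arise when binding refolds the DNA and changes its capacitance, which lets a neutral ligand register even in dilute gel and physiological salt. Because temperature shifts the unbound fold, binding can raise, lower or leave the amplitude unchanged. The pilot data therefore cannot settle the ranking or the calibration's direction.

We will measure three gels per aptamer and matched nonspecific DNA controls at 18, 21, 25, 30 and 35 °C, with 15 minutes per ascending dose. The outcome will be the signed difference R = ΔV − ΔV₀ between the amplitude and the stable blank at that temperature. Temperatures will never be pooled. Where R clearly exceeds controls, we will fit R = Rmax·c/(KD + c) for free caffeine c and apparent KD.

Selection requires a strong response of constant sign across the range. Failing that, we will thermostat the sensor away from any null. Flat responses will prompt closer temperature spacing and calorimetry before we declare binding lost. Evidence for reversal is limited to two cortisol aptamers, so we will not assume it occurs here.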